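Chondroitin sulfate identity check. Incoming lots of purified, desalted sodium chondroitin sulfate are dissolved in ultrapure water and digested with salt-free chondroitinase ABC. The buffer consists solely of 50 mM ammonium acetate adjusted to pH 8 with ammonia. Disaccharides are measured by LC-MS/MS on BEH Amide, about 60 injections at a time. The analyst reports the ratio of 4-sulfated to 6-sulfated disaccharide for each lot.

1. Review the ingredients. Digests containing calcium receive 2.5 mM EDTA afterward, because they reportedly spoil this column's separation otherwise. Nothing here supplies calcium, so proceed without EDTA.
2. Heat at 95 °C for 10 minutes to inactivate the enzyme.
3. Centrifuge and pass through 30 kDa regenerated cellulose to remove protein. Polyethersulfone or polypropylene plates may contribute polymer peaks.
4. Dilute with one volume of acetonitrile to suit the column, and inject.
5. Confirm that the control's isomers are resolved, since overlap distorts the ratio, and report as usual.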